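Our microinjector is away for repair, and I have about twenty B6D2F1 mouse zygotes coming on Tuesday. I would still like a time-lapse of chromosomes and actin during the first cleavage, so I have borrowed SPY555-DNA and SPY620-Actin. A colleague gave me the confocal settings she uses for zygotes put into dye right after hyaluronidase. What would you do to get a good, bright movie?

I would strip the zona pellucida first. Small dyes ought to cross it, but zygotes reportedly label much more brightly once it is gone. Leave yours in acid Tyrode's just until it dissolves, then immediately wash several times in KSOM, handling them gently. Give them 90 minutes without oil in 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin.

Your colleague's settings were chosen on intact embryos and may overexpose yours, so retune on a stripped spare. Since this advice comes from just one lab's experience, stain a few intact siblings too and compare at equal, unsaturated exposure.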